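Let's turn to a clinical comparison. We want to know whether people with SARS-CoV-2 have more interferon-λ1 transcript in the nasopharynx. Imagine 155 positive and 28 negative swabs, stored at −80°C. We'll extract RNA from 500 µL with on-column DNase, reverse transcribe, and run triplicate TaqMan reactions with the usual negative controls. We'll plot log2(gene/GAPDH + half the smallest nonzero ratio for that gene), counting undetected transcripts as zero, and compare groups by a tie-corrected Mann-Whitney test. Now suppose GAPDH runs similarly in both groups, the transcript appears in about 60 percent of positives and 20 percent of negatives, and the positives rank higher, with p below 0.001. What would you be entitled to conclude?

Let's start with the zeros. Expression analysis works most comfortably on cell-rich material where every sample gives a value, whereas our swabs split into detected and undetected. Could treating that as continuous manufacture a difference? Adding one constant and taking logs preserves every rank, and the tie correction handles the zeros. The pseudocount changes the plot and any apparent fold change, but leaves the test untouched. Detection alone, roughly 93 of 155 against 6 of 28, points the same way.

We also rely on comparable cellular input, which swabs don't guarantee. To triple the detection rate through sampling alone, positives would need substantially more amplifiable material, and similar GAPDH argues against that. Infection may change the mixture of cells collected, but that would affect our explanation for the extra transcript without making it any less real.

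So we can conclude that SARS-CoV-2-positive people in this sample have more nasopharyngeal interferon-λ1 transcript relative to GAPDH, and have it detectable more often. We should report the detection rates alongside the rank test, reading zeros as below the detection limit. This association doesn't give us a reliable fold change, identify the producing cells or establish protein levels.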